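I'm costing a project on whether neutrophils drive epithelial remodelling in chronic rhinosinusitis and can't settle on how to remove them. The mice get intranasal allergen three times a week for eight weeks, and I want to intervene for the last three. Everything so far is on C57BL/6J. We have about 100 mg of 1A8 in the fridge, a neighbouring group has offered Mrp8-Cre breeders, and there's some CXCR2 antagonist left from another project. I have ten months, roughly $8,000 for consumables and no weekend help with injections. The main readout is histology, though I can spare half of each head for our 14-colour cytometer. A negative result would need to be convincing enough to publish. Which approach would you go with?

I'd cross the Mrp8-Cre mice to ROSA26-iDTR and deplete with diphtheria toxin, provided a pilot shows that depletion survives the weekend. It offers your best chance of a convincing negative. In C57BL/6J, 1A8 alone depletes poorly over three weeks, and the improved protocol with anti-rat kappa needs daily injections. Even that can leave many Siglec-F-negative nasal neutrophils while removing the Siglec-F-positive ones, and a negative cannot exclude a role for cells that persist. This may not hold in your model, so if you do use antibody, check each subset weekly in a pilot, staining Ly6G intracellularly.

1. Breed in months 1 to 4. Hemizygous Cre crossed to homozygous iDTR gives half experimental mice and half littermate controls in one generation.
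2. Pilot the full three weeks in a few challenged mice by month 5. Start around 500 ng intraperitoneally on Monday, Wednesday and late Friday. Check blood and nose on Mondays before dosing, including the final week, since both rebound and antitoxin antibodies could defeat you. Set a threshold beforehand, such as 90% tissue depletion.
3. Run two staggered cohorts in months 6 to 8. Budget for 10 to 12 mice per main group, refined using your histology variance, and give Cre-negative littermates toxin too. Include saline controls and a week 5 baseline to show that remodelling progresses during treatment.
4. Use half of each head for absolute neutrophil, monocyte and eosinophil counts, since Mrp8-Cre is not perfectly specific. Gate neutrophils on Ly6G first, then split them by Siglec-F to confirm that both subsets fell. Keep the septum with the histology half.
5. Score matched section levels blind, and report confidence intervals against a predefined meaningful effect. A negative will apply to late remodelling, leaving initiation untested.

I'd provisionally allow $1,500 for breeders and genotyping, $500 for toxin, $2,000 for flow, $2,500 for histology and $1,500 in reserve. Check whether cage charges come from the same budget.

If Monday counts rebound, try to trade three weekends of cover per cohort, or shorten the intervention. Failing that, give the CXCR2 antagonist in chow, if it is orally active and you have enough. Pilot that while the mice breed. It avoids weekend dosing, but a negative would only address CXCR2-dependent effects.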